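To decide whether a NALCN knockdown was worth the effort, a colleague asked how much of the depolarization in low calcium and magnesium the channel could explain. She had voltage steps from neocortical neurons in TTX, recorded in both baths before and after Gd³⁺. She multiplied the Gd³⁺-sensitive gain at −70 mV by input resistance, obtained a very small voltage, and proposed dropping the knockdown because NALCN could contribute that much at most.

The decision rests on a current that may be partly cancelled. Reduced divalents can recruit an outward current that is also sensitive to Gd³⁺, making NALCN look up to about three times smaller near rest. Support for this comes from only one preparation, but her own steps can test it.

At every voltage, she should take low minus normal and subtract the corresponding difference in Gd³⁺, giving D(V). Reversal far below 0 mV points to contamination. She should then confirm that D(V)/V plateaus toward −100 mV, where the opposing current seems weakest. If it does, the resting NALCN gain is roughly 0.7 × D(−100), and she can multiply that by input resistance for a first approximation. If it does not, the question remains open and needs more negative steps.

The words "at most" must go either way. Scaling by driving force assumes an ohmic channel, but in cell lines NALCN can lose conductance with hyperpolarization, enough to leave this estimate nearly threefold low. Other Gd³⁺-sensitive currents could instead inflate it. She should report both currents and keep the knockdown under consideration, since it would establish attribution.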